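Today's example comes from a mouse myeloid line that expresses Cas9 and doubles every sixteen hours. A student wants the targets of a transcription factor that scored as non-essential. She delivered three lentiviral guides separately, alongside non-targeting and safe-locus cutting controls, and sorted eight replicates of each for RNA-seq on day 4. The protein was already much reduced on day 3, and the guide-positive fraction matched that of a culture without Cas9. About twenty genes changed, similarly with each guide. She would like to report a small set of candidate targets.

Can she go ahead? Recall when a short list misleads us. In a dividing, edited pool, a response can appear on days 3–5 and be gone by about day 7, perhaps because functional cells take over or because the knockouts compensate. Someone who samples only after a week may therefore miss most targets. The evidence for this is narrow and labs differ, so you would check it in your own line by comparing early and late harvests.

Now look at her dates. She collected on day 4, with the protein already depleted and no sign of dropout. There was no long wait during which the response could fade. She has no reason to repeat the experiment on that account, and the ordinary analysis applies.

First, check library quality and sample identity, and count reads per gene. Second, remove genes with too few counts to test, and normalise for library size. Third, fit a standard count model comparing each guide with the controls harvested alongside it, including batch if there was one. Fourth, apply the thresholds chosen beforehand. An FDR below 0.1 and an absolute log2 fold change above 0.2 suit a pool in which only some cells are null. Fifth, compare the two kinds of control, and set aside genes that respond to cutting alone. Sixth, plot the guides' fold changes against one another to document their agreement. Finally, confirm the candidates in an independent transduction, as you would for any gene list.

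Then she writes it up as she intended: in this line, under these conditions, losing the factor detectably changes about twenty genes at day 4. She should note that pooled fold changes understate those in null cells, and that calling a target direct takes further evidence. Her reading is sound.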